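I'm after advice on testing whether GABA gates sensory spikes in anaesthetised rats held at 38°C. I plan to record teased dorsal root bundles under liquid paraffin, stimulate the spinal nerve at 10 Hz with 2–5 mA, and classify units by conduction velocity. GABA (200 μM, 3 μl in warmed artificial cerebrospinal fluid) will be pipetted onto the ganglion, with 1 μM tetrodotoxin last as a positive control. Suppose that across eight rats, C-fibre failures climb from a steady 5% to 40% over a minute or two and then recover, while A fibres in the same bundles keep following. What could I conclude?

I'll follow a spike from the spinal nerve, through the T-junction in the ganglion, to the root electrode. It could go missing because of conduction failure or because the recording was disturbed.

Could the droplet be responsible? Three warmed microlitres should cause little thermal or mechanical disturbance. Moving the bundle or shunting the signal would tend to act abruptly and alter A-fibre waveforms too. A gradual, reversible, eightfold rise confined to C fibres across eight rats fits that poorly, although a vehicle droplet is a cheap confirmation.

C fibres can also slow and fail at 10 Hz, but fatigue wouldn't explain a steady baseline followed by recovery during continued stimulation. I would just check that delayed spikes aren't slipping outside the counting window. Tetrodotoxin should confirm that the droplet reaches the conduction path and that the A-fibre responses pass through the treated region.

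I would conclude that GABA applied to the ganglion reversibly reduces C-fibre transmission at 10 Hz, from about 95% to 60%, while sparing A fibres under these conditions. That supports gating, plausibly through depolarisation and shunting at the T-junction. Identifying the receptor, or showing that endogenous GABA does the same, would require antagonist experiments.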